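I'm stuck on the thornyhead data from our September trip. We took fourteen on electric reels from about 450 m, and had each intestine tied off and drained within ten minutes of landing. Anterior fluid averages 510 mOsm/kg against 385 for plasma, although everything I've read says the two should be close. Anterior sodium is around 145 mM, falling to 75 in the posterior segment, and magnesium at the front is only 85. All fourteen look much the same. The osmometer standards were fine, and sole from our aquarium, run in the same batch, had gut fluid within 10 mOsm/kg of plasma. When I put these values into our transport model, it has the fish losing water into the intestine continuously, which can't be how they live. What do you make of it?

My best bet is that seawater was pushed into the gut on the way up. One part seawater to three or four parts normal gut fluid gives about 510 mOsm/kg, raises anterior sodium and dilutes magnesium. It reaches the front first, so the fall in sodium can look like absorption. Identical capture would make all fourteen alike, however quickly you dissected them. Your model is probably treating a brief disturbance as a steady state.

Check whether anterior sodium, chloride and osmolality fall along a mixing line towards seawater, and whether they rise with time on the line. The firmer test is to sample thornyheads after a few weeks in tanks at bottom temperature, unfed and unhandled for at least the last four days, when gut fluid should be close to plasma. Tanks also remove the pressure, so this won't fully exclude a depth effect.

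Meanwhile, report the September data as post-capture values, model the lumen as isosmotic and treat the posterior values as the less disturbed. Try a lower plasma value too, since capture stress may have raised it.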